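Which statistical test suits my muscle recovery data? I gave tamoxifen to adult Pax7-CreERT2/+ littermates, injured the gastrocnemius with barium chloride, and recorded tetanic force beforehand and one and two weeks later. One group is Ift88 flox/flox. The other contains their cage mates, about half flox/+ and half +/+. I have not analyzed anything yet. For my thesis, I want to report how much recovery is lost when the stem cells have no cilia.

Take the flox/+ mice out of your second group, then compare flox/flox with +/+ alone. With Cre and tamoxifen, flox/+ stem cells lose one Ift88 copy, and that can be enough to reduce cilia and hamper repair. No choice of test fixes an impaired reference group.

Your current grouping returns the true difference times (1 − ph). Here p, the proportion of controls that are heterozygous, is one half, and h is their deficit relative to the knockout's. If they fall midway, your thesis would understate the loss by a quarter.

Divide each mouse's force by its preinjury value and plot all three genotypes. At each time, report the knockout difference with a confidence interval. Welch's t-test is suitable, with a correction for testing two times. If you are left short of +/+ mice, plan for about 16(SD/difference)² per group.

Data on these heterozygotes are sparse, so calculate your own h as (control − heterozygote)/(control − knockout). Keep them separate even if P exceeds 0.05, because small samples easily miss intermediate deficits.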